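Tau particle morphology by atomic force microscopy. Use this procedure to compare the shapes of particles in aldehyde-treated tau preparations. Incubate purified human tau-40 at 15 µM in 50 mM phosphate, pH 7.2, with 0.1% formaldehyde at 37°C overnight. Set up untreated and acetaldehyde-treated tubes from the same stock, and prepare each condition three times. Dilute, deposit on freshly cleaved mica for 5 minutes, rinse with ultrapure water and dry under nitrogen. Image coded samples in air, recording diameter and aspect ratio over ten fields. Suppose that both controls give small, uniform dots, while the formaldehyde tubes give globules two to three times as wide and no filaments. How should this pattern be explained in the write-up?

Begin with the controls. All tubes share the same stock, incubation and deposition, so the small dots in untreated and acetaldehyde-treated samples set the baseline, and the enlargement can be attributed to formaldehyde. This fits its ability to bridge lysines and other side chains, which acetaldehyde does much less effectively. Report widths as apparent diameters, since the tip broadens them, and do not convert them into subunit numbers.

Consider whether one night is too short for fibrils to appear. Unmodified tau-40 fibrillises very slowly without an inducer such as heparin, and covalent crosslinking would tend to trap chains in disordered clusters. More importantly, the procedure compares shapes at one shared time point. Later fibril growth would matter to a claim about the final state, but it would not alter this comparison, so stating the incubation time is sufficient.

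Write that overnight treatment with 0.1% formaldehyde produced globular, non-fibrillar tau aggregates two to three times the width of control particles, consistent with intermolecular crosslinking, whereas acetaldehyde caused no detectable aggregation.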